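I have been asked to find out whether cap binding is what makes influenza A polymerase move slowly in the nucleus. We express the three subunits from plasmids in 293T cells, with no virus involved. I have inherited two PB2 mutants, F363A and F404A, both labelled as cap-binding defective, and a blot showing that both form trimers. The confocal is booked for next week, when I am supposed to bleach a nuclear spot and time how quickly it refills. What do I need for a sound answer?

First I should think about what sets the speed. Tripling a complex's mass slows free diffusion only about 1.4-fold, so slow movement mostly reflects contacts with slow partners, such as RNA polymerase II (Pol II). My assembly blot says nothing about those.

That matters because F363A assembles normally yet loses most of its Pol II association. It moves about fourfold faster, which I could wrongly credit to cap binding. F404A keeps Pol II binding and normal mobility, but labs disagree on whether its cap-dependent activity is defective. I will therefore work in this order.

1. I will measure cap binding directly and test cap-dependent transcription against wild type, adding an independent mutant if affordable.
2. I will purify complexes through tagged PB1 and blot for PA, PB2 and endogenous serine-5-phosphorylated Pol II. Comparing Pol II per recovered complex across replicates tells me which mutants keep this contact.
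3. With GFP on PB1, I will compare wild-type trimer, mutant trimers and the fast PB1–PA dimer.
4. I will bleach about 1.4 µm² and image every 0.4 seconds for roughly 30 seconds, covering about 30 cells over three transfections.
5. I will calculate (spot − background)/(reference − background) and divide by its prebleach mean. For a uniform circular spot of radius w, apparent diffusion is about 0.22w²/t½, where t½ is the half-recovery time. I will look for unusually fast cells, which may lack a subunit.

If a verified binding-dead mutant moves normally, cap binding is probably not a major determinant of mobility, although I could miss a small active fraction. If my F404A still binds caps, its normal speed settles nothing. If verified mutants disagree, I will suspect an extra defect in the one that changed, remembering that Pol II loss may not explain all of F363A's speed.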